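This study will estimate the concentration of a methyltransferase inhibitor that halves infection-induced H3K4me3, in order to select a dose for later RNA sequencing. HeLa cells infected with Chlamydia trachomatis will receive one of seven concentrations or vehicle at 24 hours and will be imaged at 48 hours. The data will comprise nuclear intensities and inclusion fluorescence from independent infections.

The estimate depends on the gap between infected and mock-infected vehicle wells. A medium change at dosing would narrow that gap by partly suppressing hypermethylation, so the curve would describe refed cells and could be less precise. Vehicle controls alone would not show this.

Each plate will therefore carry untouched and refed-only wells, with mock counterparts for all conditions. Doses will be mixed into 100 µL of each well's own medium and returned with rocking, at equal final solvent. Added volume will equal well volume × target concentration / (stock concentration − target concentration).

Analysis will proceed in this order.

1. We will mask inclusions and summarize each well by nuclear intensity and the percentage of nuclei above twice its mock counterpart's mean.
2. We will require hypermethylation in untouched infected wells.
3. We will compare refed and vehicle wells against them, since preservation by direct dosing is expected but unproven.
4. We will fit the infected-minus-mock difference, relative to vehicle, against concentration, flagging doses that reduce bacterial load.

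Sequencing cultures will follow the same feeding schedule, cell density and medium depth.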